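Dear colleague,

People who study splicing naturally expect the detergent Empigen to leave only proteins that touch RNA directly. However, one assembly, the exon junction complex, clamps shut around RNA and withstands it, so even an indirectly bound member recovers the RNA. A physically secured signal can survive treatment that removes everything looser.

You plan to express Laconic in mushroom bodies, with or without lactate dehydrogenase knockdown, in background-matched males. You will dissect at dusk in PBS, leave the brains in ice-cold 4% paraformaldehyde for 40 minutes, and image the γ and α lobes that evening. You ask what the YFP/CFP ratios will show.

Your treatment also removes loose material, while your measurement comes from something that stays behind. Lactate can escape like those loosely attached proteins, but the sensor remains, possibly held in its earlier shape. Predicting no difference would underestimate what your slides contain.

Relative resting differences do survive this fixation, so you needn't image live. Expect the knockdown to raise YFP/CFP in the γ lobes and leave the α lobes unchanged. Binding lowers the ratio, so this means less lactate, suggesting that γ neurons use the enzyme to maintain their resting pool. Keep dissection delays short and equal, analyse the lobes separately, and include fresh brains bathed in 40 mM lactate before fixation, which should read lower than PBS controls.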